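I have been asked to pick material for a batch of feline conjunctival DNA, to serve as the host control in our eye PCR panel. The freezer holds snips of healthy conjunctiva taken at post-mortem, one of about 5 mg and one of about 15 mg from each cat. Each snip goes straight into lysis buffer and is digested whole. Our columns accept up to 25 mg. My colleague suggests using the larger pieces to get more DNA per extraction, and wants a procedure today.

My colleague is assuming that taking more tissue off the eye puts more DNA in the tube. Is there anything here to break that link?

I would doubt it if we were choosing a surface sampler by its roughness. A device has to touch the mucosa, detach cells, carry them and then let them go, and a soft flocked swab can recover several times more DNA from a healthy cat's eye than a stiff cervical brush. But these are weighed pieces, digested whole. I already know how much tissue enters the buffer, and there is no collecting head for it to stay on. There are no devices to compare. Both sizes are within the column's capacity, so I will use the larger pieces and expect roughly three times the DNA, allowing for differences in tissue composition.

My procedure is the routine one.

1. I will record each large snip's weight and confirm that it is under 25 mg.
2. I will digest it with proteinase K according to the kit instructions, until no tissue is visible, and carry an extraction blank alongside.
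3. I will purify each lysate on its own column and elute them all in the same volume.
4. I will quantify albumin by duplicate qPCR against a standard curve, then multiply copies per microlitre of extract by the elution volume to obtain total yield.
5. I will run a tenfold dilution, which should add about 3.3 cycles. A clearly smaller shift would suggest inhibition, and I would clean up that extract.
6. I will test each extract with the eye panel and discard any positives, because the host control must be free of those targets.
7. I will pool the acceptable extracts, dilute the pool to our working concentration and freeze it in aliquots.

I can tell my colleague that we are going ahead with the 15 mg pieces.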